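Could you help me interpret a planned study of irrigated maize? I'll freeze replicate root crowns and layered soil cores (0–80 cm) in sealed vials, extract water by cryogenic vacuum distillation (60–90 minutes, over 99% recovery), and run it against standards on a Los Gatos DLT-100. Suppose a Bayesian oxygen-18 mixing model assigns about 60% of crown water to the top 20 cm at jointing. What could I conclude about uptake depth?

Laser isotope analysis was developed on clean water, and it assumes that nothing else absorbs near the water lines. Soil extracts and standards usually meet that condition. A maize crown, however, is living, sugary tissue that can release methanol and ethanol, and these distil over with the water. Recovery above 99% limits distillation fractionation but does not remove them.

The question is whether the resulting error competes with the signal. Methanol at roughly tens to hundreds of parts per million can shift apparent oxygen-18 by a per mil or more, while shallow and deep soil water may differ by only a few per mil, especially after irrigation. Across an illustrative 4‰ contrast, a 1‰ error moves the shallow share by about 25 percentage points. The bias falls mainly on the crowns, so standards will not cancel it, and the model can absorb it while still fitting well.

The 60% figure alone would therefore not establish predominantly shallow uptake, plausible as that is at jointing. The spectra should be screened for contamination, and crown extracts from each sampling date checked by isotope-ratio mass spectrometry. Agreement within roughly 0.2–0.3‰ would support the estimate; otherwise, the model needs rerunning with mass spectrometry values or a validated methanol and ethanol correction.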